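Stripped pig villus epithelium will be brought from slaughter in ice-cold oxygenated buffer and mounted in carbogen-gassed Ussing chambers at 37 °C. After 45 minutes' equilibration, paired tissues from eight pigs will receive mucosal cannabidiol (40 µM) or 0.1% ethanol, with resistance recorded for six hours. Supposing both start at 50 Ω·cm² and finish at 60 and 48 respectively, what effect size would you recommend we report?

I'll follow the resistance from the tissue onwards. Stripping leaves the muscle behind, so current crosses mainly the mucosa and bathing fluid. Fluid resistance should be subtracted, although a constant offset would cancel in the paired difference and affect only the percentages.

Could the epithelium be dying during transport and nearly seven hours at 37 °C? Cold oxygenated transport and stripping both limit hypoxia, and serious breakdown would normally open leaks and drop resistance substantially. The controls slip only from 50 to 48 Ω·cm², a plausible level for pig small intestine. Villus loss can raise resistance by reducing surface area, but shared deterioration would affect both members of a pair. It would need to differ by a quarter of the control resistance to explain this gap. A final glucose or forskolin response would confirm function, but these readings don't suggest failing tissue.

Next I follow the cannabidiol. It is poorly soluble and can end up in chamber walls, mucus and tissue, so the free concentration is probably below 40 µM. That limits claims about potency without changing the measured effect of adding it.

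The treated tissue gains 10 Ω·cm² and the control loses 2, so I would report a vehicle-adjusted increase of 12 Ω·cm² at six hours with nominally 40 µM cannabidiol. That is 25% above the time-matched control, or 24% of baseline. I would give its 95% confidence interval from the eight within-pig differences in change, since the means alone cannot supply that or a standardised effect size.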